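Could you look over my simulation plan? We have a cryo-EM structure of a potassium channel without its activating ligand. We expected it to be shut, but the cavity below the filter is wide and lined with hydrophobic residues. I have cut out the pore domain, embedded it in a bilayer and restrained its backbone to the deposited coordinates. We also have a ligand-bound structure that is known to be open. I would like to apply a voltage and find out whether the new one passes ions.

Take the restraints off before measuring current. A wide hydrophobic cavity may expel its water only after the inner helices draw slightly together. Holding them apart can make a closed channel conduct like an open one, even with free side chains.

Give both structures the same treatment. Minimize, then let the cavity fill for about 50 ns with backbone restraints of 1000 kJ/mol/nm². Remove every protein position restraint and run at least 200 ns without voltage. Continue until cavity water count, opposite-helix Cα distances, lining side-chain orientations and hinge hydrogen bonds plateau.

Next, run five to ten unrestrained replicas of roughly 1 µs in 1 M KCl at 300 mV. The field is E = V/Lz for box height Lz, and N net crossings in time t give I = Ne/t.

Call the relaxed pore non-conducting if both water and current fall well below the open control. Any compaction should be modest, reproducible and absent from the control, with the tetramer intact and no invading lipids. Report deposited and relaxed conformations separately, since this cannot prove which is the physiological closed state.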